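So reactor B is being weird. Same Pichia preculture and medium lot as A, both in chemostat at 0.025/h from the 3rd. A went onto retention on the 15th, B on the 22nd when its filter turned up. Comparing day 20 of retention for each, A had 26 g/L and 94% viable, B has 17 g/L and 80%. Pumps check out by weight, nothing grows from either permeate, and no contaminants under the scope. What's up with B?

My best bet is B's extra week in chemostat: 19 days versus 12, or about 11 volume changes versus seven. In Pichia, a longer slow chemostat can mean higher maintenance and lower viability on retention, even from a good steady state. More glucose then goes on upkeep, so biomass levels off lower. The mechanism is unclear, and it needn't involve mutants taking over.

- Fit maintenance for each run separately, using viable biomass and allowing for death. I'd expect B's to be higher.
- To test for heritable change, compare B's isolates with A's and the stock for colony morphology, pseudohyphae and starvation survival. Rerunning from stock with a 12-day chemostat is both the better test and the fix.
- B could instead have a vessel problem. Check pH offline, temperature independently, and the DO and base logs, then recalibrate as needed.
- Cells caught on the filter or in foam would lower dry weight, though that explains viability less well. Look for deposits at harvest.

Freeze samples from both now, and don't pool them as replicates. Next time, have filters in hand before inoculating, match the chemostat lengths, and swap vessels to see whether the problem follows the hardware.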